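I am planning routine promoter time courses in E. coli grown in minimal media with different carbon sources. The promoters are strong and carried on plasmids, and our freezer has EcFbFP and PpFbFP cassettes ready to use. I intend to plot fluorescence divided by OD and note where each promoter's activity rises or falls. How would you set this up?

Fluorescence/OD from EcFbFP and PpFbFP can fall even when promoter activity is constant, given strong expression in minimal medium and particularly glycerol. Protein breakdown explains some of this, and inadequate flavin supply is a possible contributor. Your plots could therefore show repression that never happened.

Use iLOV instead, paired with a GFP construct that differs only in the reporter. Run each pair with aeration in every medium, correct for nonexpressing cells, and overlay the exponential-phase curves. Accept only trends that GFP confirms. The supporting evidence is narrow, so even iLOV needs this check.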